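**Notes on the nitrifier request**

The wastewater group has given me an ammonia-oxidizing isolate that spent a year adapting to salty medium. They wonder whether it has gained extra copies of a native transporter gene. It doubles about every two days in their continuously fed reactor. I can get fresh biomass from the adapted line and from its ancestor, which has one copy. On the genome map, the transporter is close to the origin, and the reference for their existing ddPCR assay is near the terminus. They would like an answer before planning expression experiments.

What would an unchanged genome give in their assay? I cannot assume 1. The reactor keeps cells growing, and any cell partway through replication has copied the transporter before reaching the reference.

For steady growth, the expected ratio is 2^[(C/τ)(x_reference − x_transporter)], with C the replication time, τ the doubling time, and x the fractional distance from origin to terminus. I am tempted to plug in a familiar fork speed and get a few percent. But I do not know this organism's fork speed. If replication occupies a day of its two-day cycle, I get about 1.4, which would look like a duplication in part of the population.

So the choice of denominator matters most. This is my plan.

1. I will design a single-copy reference within about 10 kb of the transporter.
2. I will collect replicate samples of both lines at comparable growth stages.
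3. I will duplex transporter and neighbor, calculate λ = −ln(negative droplets/total droplets) for each channel, and take λ_transporter/λ_neighbor.
4. I will use the ancestor's ratios to set the single-copy range, expecting roughly 1.0–1.2 until I have data.
5. I will measure neighbor/terminus in every extract. If I quote their old assay, I will divide its result by that same extract's value. One fixed correction could mislead me if the lines or harvests differ.

A local ratio at baseline, with similarly raised neighbor/terminus ratios in both lines, would support one copy. A reproducibly higher local ratio would point to amplification, which I would confirm by sequencing. A large duplication could include my neighbor too, so a neighbor/terminus excess confined to the adapted line also calls for sequencing.

Letting the samples age is no substitute, because older cultures can retain the bias. There is little evidence on its size across slow growers, and the ancestor will tell me what applies here.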